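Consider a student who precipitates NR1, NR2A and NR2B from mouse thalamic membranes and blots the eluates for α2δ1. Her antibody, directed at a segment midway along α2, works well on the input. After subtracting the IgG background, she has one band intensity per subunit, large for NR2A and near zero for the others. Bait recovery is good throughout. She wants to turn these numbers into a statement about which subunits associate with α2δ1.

Let A(p) be the α2δ1 recovered with partner p. An antibody with sensitivity k recognizes a fraction f(p) of that pool, so its unsaturated signal is

S(p) = k × f(p) × A(p).

Comparing lanes assumes that f is constant. If partners bind differently modified pools, however, zero signal can mean that either A or f is near zero. Input reveals only that some of the total protein is recognizable.

Separating these possibilities requires other epitopes, which are unlikely to be hidden together. She should therefore split each reduced eluate among blots for N-terminal α2, δ1 and the midway segment, each with input and IgG. Reproducible signal above IgG with the first two establishes association. Only failure of all three supports no detectable association.

Dividing signals from one eluate cancels A:

S(mid)/S(N) = constant × f(mid)/f(N).

A ratio that changes with partner thus suggests unequal recognition, provided it persists after reloading to equal S(N).

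The algebra identifies no cause, and experimental support is scant. Signal regained after PNGase F treatment would implicate sugars.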